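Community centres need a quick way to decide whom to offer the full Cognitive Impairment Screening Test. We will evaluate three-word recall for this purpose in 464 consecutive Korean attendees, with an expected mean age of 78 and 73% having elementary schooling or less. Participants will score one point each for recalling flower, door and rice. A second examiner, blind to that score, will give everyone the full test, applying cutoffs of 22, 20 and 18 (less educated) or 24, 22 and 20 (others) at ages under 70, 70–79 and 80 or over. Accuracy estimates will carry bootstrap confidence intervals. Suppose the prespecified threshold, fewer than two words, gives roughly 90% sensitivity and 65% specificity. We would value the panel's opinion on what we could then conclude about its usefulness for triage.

I'll follow the three words, which must be heard, retained and spoken before becoming a score. Some will be lost to poor hearing or unfamiliarity with testing, causing extra referrals. But consecutive attendees are the intended users, so those losses are already counted in the 65% specificity.

Could the words carry over into the full test? They might interfere with its memory items, but the material differs, and I doubt enough people would cross a cutoff to matter. The score itself cannot reach the blinded examiner, and everyone takes both tests, so nobody is left out of the final table.

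Both tests tap memory, which could flatter a claim about diagnosing dementia. Here, though, predicting the full test is the purpose, so that overlap is legitimate.

If roughly a quarter screen positive, I get 116 people, with about 104 referred and 12 missed, plus 122 unnecessary referrals. About 95% of those passing recall would also pass the full test.

I would conclude that recall is useful triage for this population at these cutoffs. At that illustrative prevalence it halves full testing while missing one screen-positive person in ten, with a sensitivity interval of roughly 84–95%. I would still offer the full test to anyone with cognitive concerns.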